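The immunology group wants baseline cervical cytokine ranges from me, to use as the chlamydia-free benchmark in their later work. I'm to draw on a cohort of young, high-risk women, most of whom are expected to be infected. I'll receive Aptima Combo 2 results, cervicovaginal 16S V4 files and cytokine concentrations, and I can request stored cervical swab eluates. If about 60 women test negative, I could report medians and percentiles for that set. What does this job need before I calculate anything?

Above all, I need qPCR on a separate swab from any test-negative woman whose V4 file contains Chlamydia trachomatis. In women like these, such reads can mark DNA the clinical assay missed. The supporting cases are sparse, so six or so of my 60 is only a planning figure, but a benchmark described as chlamydia-free shouldn't include them. Simply taking everyone with a negative result would let them in.

That means I must get the files before anyone strips out supposed cross-talk. I'll exclude equivocal clinical results and run the taxonomy with RDP trainset 18, as vSpeciateDB won't give me a confident call. Then I'll request eluates for the women with reads, extract DNA and set up chlamydial 16S rDNA reactions in triplicate. A signal there can't be blamed on neighboring libraries.

I won't top up the baseline with clinically positive women who lack reads, because sequencing often misses infection. Unconfirmed women will stay in, annotated as discordant. I'll reassign the confirmed women as positive and calculate the ranges from the negatives who remain.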